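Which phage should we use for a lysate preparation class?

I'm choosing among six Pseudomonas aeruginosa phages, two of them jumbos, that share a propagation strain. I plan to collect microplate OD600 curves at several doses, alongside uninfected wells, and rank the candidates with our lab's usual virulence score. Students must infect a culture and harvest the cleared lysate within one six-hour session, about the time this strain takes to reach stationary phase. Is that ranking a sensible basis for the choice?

Best answer: Yes, use the conventional virulence index.

That index causes trouble in host range screens. It stops integrating when the control enters stationary phase, and some P. aeruginosa jumbo phages lyse only later, so they score poorly on strains that they do suppress. Such screens call for 24-hour scoring. Your students, however, have to harvest at about the time the control plateaus. A phage that clears the culture overnight is of no use to them, and a low score is the correct verdict.

Here is the procedure.

1. Titer all six stocks on the propagation strain so that the doses are comparable. Use 0.3% top agar for the jumbos, since their plaques can be invisible at 0.5%.
2. Grow the strain in the medium and at the temperature the class will use, and dispense it at one starting density.
3. Add each phage in a tenfold series of doses, using the same range of phage per cell for every candidate. Run triplicates, with uninfected controls and medium blanks.
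4. Read OD600 every 15 minutes until the control has clearly leveled off. Subtract the blanks and identify the onset of stationary phase.
5. Integrate every curve from infection to that time. At each dose, calculate local virulence as 1 − (infected area ÷ control area).
6. Plot local virulence against log10 of phage per cell. Divide the area under this plot by the area you would get if local virulence were 1 throughout. This is the index, and higher values indicate stronger early suppression across doses.
7. Look at the leaders' curves to see that they clear at the dose you will hand out. The index doesn't measure yield, so rehearse once at class volume and titer the harvest.

Choose the highest-ranked phage that gives enough lysate within the session.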